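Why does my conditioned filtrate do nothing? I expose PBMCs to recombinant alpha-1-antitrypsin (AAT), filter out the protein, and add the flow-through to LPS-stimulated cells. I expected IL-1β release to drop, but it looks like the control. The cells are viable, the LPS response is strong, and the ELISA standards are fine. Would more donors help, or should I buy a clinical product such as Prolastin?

Check your protein's free thiols first. This suppression tracks free Cys232, and thiol-poor preparations, including Prolastin and some recombinant AAT, should give little or none. Extra donors won't supply the missing activity.

After buffer exchange, run a fluorimetric assay and calculate blank-corrected thiol molarity divided by AAT molarity. Compare with a known active lot, since no threshold is established. If yours is low, pilot a thiol-rich product such as Zemaira, whose manufacture includes reduction, before assuming any effect size. Ignore recommendations based on ATP-triggered release, where oxidized AAT is the form that works.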